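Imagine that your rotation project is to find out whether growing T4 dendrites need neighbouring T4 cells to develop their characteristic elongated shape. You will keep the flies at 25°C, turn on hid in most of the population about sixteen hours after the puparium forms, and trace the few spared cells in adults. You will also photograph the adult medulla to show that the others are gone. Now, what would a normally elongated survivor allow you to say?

It would tell you very little yet. Your adult looks empty, but roughly half the dendritic signal was still there when growth finished. Start the driver near puparium formation and far less remains, though the adults look alike. So look between 36 and 72 hours. Divide membrane GFP by neuropil counterstain in matched regions, compare with controls of the same stage, and confirm loss with an independent label. Then choose the driver that leaves least while preserving the tissue and enough survivors, and claim independence only for the hours when neighbours were largely gone.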